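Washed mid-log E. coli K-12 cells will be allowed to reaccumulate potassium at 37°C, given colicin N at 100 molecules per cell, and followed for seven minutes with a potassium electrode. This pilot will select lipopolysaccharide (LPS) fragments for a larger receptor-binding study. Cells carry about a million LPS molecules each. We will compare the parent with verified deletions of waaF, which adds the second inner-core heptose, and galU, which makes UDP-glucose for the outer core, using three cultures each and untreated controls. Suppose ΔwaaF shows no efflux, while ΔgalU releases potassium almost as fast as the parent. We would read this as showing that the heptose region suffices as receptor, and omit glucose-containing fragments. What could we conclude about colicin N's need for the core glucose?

Your electrode registers potassium leaving cells once colicin has reached the inner membrane and opened a pore. A single pore can drain a cell quickly, so near-normal efflux means that most cells received at least one successful molecule at about the usual time. It says little about what fraction of their LPS could bind it.

Untreated controls cover spontaneous leakage, and three cultures cover ordinary variation. The silent ΔwaaF strain suggests that the core matters, provided it loaded potassium properly. However, the first glucose is attached to the second heptose, so this deletion removes both. It can also reduce the OmpF that colicin N needs for entry. Your case against glucose therefore rests entirely on ΔgalU.

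Does that strain really lack core glucose? Verifying the deletion establishes that GalU is gone, but GalU only supplies the sugar donor. The transferase that adds the first glucose, WaaG, is still present and can use any UDP-glucose made by another route. K-12 has a GalU paralogue, GalF, so weak residual supply is a real possibility, although its extent in your cultures is unmeasured.

Very little would be needed. With a million LPS molecules per cell, glucose on just 1% gives 10,000 potential receptors, or a hundred for every colicin added. Even 0.1% leaves a tenfold excess. Scarcer receptors could slow capture, but if translocation or pore formation sets the pace, the trace would hardly change. Such a minority could also escape notice on an LPS gel. A colicin that strictly requires glucose could thus produce the same result as one content with heptose.

You could conclude that colicin N does not need GalU for rapid action at this dose, but its need for core glucose would remain open. Keep the glucose-containing fragments in the binding study, and add a ΔwaaG strain to the pilot, since it blocks glucose attachment whatever the donor supply. Rapid efflux there would support your heptose reading. Loss of efflux would point towards glucose, though waaG deletion also alters heptose phosphorylation, so the direct comparison of fragments with and without glucose should settle the matter.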